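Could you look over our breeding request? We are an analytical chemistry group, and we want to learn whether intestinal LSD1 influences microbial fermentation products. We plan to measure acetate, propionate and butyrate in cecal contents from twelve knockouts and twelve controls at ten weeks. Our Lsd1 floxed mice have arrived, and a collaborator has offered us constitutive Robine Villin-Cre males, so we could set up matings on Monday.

Order JAX 021504 instead, despite the delay. The offered line leaves sizable LSD1-positive patches, which apparently keep mice healthy and could also hide a fermentation change. With complete deletion, plan for diarrhea and reduced weight gain.

Breed a few knockouts first. Stain rolled duodenum, jejunum, ileum and colon for LSD1, with stroma confirming the stain. Expand only if positive crypts divided by scored crypts is near zero in each segment of each mouse. Recount when you collect cecal contents.

This pattern is not consistent across labs, so plot your metabolite values against those counts.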